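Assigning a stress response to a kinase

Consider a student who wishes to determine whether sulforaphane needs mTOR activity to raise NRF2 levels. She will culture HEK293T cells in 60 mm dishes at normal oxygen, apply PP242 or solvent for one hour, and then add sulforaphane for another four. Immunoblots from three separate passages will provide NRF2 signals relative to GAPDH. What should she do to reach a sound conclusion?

Reading a lost NRF2 signal as proof of mTOR dependence would overstate the evidence. In this cell line, drug-induced accumulation is prevented by PP242 but persists under Torin1, rapamycin, or combined serum and amino acid deprivation. Outcomes vary among laboratories, and she should verify the pattern in her own cells.

Why the treatments diverge is unsettled. The favored explanation is that PP242 acts on another target, whose identity is not established. Alternatively, it may suppress 4E-BP1 phosphorylation, and thereby NRF2 translation, more completely. Both explanations call for the same experiment.

She should compare all four treatments with solvent, measuring induction as normalized NRF2 with sulforaphane minus that without. Torin1 is the decisive addition, since rapamycin and starvation can leave mTOR partly active. Starting around 250 nM, she should titrate it to suppress phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473 at least as strongly as PP242, continuing severalfold beyond visible band loss.

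If the block is unique to PP242, she should report it as probably off-target. If Torin1 shares it, she should obtain genetic confirmation before naming mTOR as the cause.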